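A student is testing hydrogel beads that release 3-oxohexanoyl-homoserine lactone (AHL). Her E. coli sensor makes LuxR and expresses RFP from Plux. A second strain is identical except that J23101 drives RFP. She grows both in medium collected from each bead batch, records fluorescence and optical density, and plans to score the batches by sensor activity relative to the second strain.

**1. What would dividing each matched pair get wrong?**

It could exaggerate the scores, especially for beads releasing the most AHL. LuxR and AHL together can repress J23101. The effect is promoter-specific, so it does not cancel. Losing a fraction r of the reference inflates the ratio by 1/(1 − r), so losing half doubles the score.

**2. How should she score the batches?**

She should grow the reference in medium from AHL-free beads, keeping its LuxR cassette to match the burden. From background-subtracted readings, she calculates S = (dF/dt)/OD, averaged over exponential growth. Each score, in Relative Promoter Units, is S(sensor with that batch)/S(AHL-free reference). Every batch shares that denominator.

**3. Are the AHL-exposed reference cultures still useful?**

Yes, they serve as a diagnostic. Evidence for the repression is limited, so she should estimate her own r = 1 − S(with AHL)/S(without AHL). A drop that disappears without LuxR, while a PlacIQ control with LuxR stays steady, indicates specific repression. Normal growth does not rule it out.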